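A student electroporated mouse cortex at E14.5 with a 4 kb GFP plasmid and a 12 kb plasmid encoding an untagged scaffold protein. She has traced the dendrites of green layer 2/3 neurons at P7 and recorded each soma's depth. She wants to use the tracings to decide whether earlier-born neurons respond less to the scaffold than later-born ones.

**Which green cells might lack the scaffold?**
The deeper, earlier-born ones might. Small plasmids apparently travel farther into tissue, reaching older cells already leaving the ventricle. Large ones favor ventricular-surface cells, whose later-born offspring settle superficially, contrary to what dilution predicts.

**Would normal dendrites in deep cells show insensitivity?**
No, because those cells may never have received the scaffold plasmid.

**What should she do?**
She should repeat with plasmids matched in length and supercoiling, since equal molarity leaves the bias intact. She should confirm scaffold expression across depths before comparing responses.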